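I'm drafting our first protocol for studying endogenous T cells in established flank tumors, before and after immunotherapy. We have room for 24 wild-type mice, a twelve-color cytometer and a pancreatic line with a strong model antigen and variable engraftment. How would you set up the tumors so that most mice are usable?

You need the same defenders to spare a graft now and engage it later. Since a target is most vulnerable while becoming established, demands like these can often be separated in time. Left alone, your hosts' first CD8 response may clear grafts and cost you much of a small cohort.

Inject 2.5–5 million cells subcutaneously and, that day only, 200 µg of depleting anti-CD8 intraperitoneally. All recipients can then develop tumors, but pilot this with your line. Check blood after a few days and weekly thereafter. At around three weeks, expect recovered CD8 cells to crowd the tumors and display exhaustion markers, probably because antigen remains after the antibody has gone.

Keep some mice undepleted and give them the same immunotherapy, because early blockade can abolish cures by radiation plus anti-CTLA4. Whether that happens three weeks after anti-CD8 is unknown, so compare responses and stain both groups' tumor-specific cells for CD103.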